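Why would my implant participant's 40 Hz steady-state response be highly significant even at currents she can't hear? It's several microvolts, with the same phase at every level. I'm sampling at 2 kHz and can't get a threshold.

That's almost certainly stimulation artifact. The modulated pulses put energy at exactly 40 Hz whether she hears them or not, and your test only asks whether something is phase locked. A neural response is usually under a microvolt and disappears near threshold. At 2 kHz, the anti-aliasing filter smears each pulse over a millisecond or more, so at clinical pulse rates there are no clean samples between pulses.

Record again at 16 kHz or more, DC coupled with the widest bandwidth, and check that nothing clips. Stimulate one contact at about 500 pps or lower, and before any filtering, interpolate from just before each pulse to about 1 to 1.5 ms after it. Use Cz against the mastoid opposite the implant, with leads routed away from the coil. Lengthen the blanking until amplitude and phase stop changing. If they never settle, the artifact tail outlasts the interval, so lower the rate or try bipolar stimulation. Remeasure her behavioural threshold and comfort level whenever you change either.

To check what remains, record at 35, 40 and 45 Hz at a comfortable level and plot phase against frequency. After correcting for equipment delay, artifact gives a flat line, while a neural response shifts about 55 to 90 degrees per 5 Hz step, corresponding to 30 to 50 ms. Your inaudible condition should also become nonsignificant. Then descend in steps of about 10% of her dynamic range, recording five minutes each and keeping her awake, since sleep shrinks the response.

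I wouldn't trust a threshold from the existing recordings, even after ICA. If your amplifier can't sample faster, use the cortical N1-P2 to 50 ms bursts, presented every one to two seconds with 100 to 200 trials per level. The stimulus ends before the response peaks, and 2 kHz is ample.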